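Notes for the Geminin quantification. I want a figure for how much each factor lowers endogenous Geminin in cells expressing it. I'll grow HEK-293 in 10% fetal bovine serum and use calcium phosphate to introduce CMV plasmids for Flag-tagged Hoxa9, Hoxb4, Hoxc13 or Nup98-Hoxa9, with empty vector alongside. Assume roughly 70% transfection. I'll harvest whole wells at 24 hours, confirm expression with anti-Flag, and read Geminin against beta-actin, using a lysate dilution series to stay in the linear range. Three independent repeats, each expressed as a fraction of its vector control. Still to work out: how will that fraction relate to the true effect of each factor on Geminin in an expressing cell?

The whole-well fraction will understate the reduction in expressing cells, showing roughly 70% of the true drop.

About 30% of the cells are untransfected and keep their normal Geminin. If r is the fraction remaining in an expressing cell, the blot gives F = 0.3 + 0.7r, so r = (F − 0.3)/0.7. A reading of 0.65 therefore means a true halving, and complete loss would still read about 0.3. This assumes similar starting Geminin and actin in both populations. I'll report F and the corrected value for each repeat, marking the latter as approximate because it depends on the assumed efficiency.

Could a cell-cycle shift distort this, given that Geminin is low in G1 and high in S and G2? Any shift from calcium phosphate or plasmid uptake is shared with the vector control. A shift caused by the factor itself is part of its real effect on Geminin in those cells. It would matter for a claim about direct degradation, but I'm measuring the average lowering at 24 hours, so the corrected figure serves.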